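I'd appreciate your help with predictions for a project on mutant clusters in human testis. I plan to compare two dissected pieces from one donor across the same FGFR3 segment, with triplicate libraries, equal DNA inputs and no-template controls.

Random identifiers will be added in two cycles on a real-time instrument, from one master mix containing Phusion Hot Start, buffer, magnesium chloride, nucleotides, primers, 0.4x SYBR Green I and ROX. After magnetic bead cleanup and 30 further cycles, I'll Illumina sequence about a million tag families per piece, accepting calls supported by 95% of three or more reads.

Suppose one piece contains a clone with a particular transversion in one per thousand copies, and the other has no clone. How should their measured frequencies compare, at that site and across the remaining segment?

If I imagine getting a wrong answer despite clean blanks and agreeing triplicates, I end up at the two tagging cycles. A damaged base miscopied there can pass into every read of a family and satisfy the 95% rule. Blanks have no template to damage, and triplicates would reproduce the artefact.

Heating deaminates cytosine, giving C>T changes, while guanine oxidation gives G>T. Could illuminated SYBR Green or ROX add oxidation? Possibly, but to obscure this clone, damage would have to approach one per thousand at that site. My rough expectation is a background of one per million to one per ten thousand, depending on the substitution. Dilute dyes and two cycles of brief illumination are unlikely to close that gap. Both pieces also share the master mix and cycling, so added damage should affect them similarly.

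I therefore expect about 1,000 mutant families per million in the clone-bearing piece, against roughly zero to a hundred in the other, with the higher backgrounds likeliest for G>T/C>A. The clone should stand out at least tenfold or so, and probably much more. Across the remaining segment, the pieces should show similar low frequencies and substitution patterns, mostly reflecting assay background rather than true testis mutations.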